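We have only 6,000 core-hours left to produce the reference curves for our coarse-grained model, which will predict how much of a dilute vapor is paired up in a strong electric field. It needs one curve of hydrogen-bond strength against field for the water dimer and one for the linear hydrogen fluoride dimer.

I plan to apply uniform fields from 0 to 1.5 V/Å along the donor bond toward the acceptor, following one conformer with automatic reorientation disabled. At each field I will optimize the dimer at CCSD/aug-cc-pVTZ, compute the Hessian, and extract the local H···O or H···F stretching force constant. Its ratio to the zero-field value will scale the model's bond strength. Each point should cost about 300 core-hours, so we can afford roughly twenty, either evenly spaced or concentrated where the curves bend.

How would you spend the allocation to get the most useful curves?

The fraction of a vapor that is paired depends on the free energy of a dimer relative to two separate monomers in the same field. A local force constant measures the curvature at the bottom of the well. Stiffness and depth often move together, but a field can separate them because it also stabilizes the free molecules.

Two free water molecules can each align a dipole of about 1.85 D with the field, giving 3.7 D in total, whereas the ordinary dimer has only about 2.6 D. At 1 V/Å, that difference is worth roughly 0.2 eV, comparable to the whole hydrogen bond. Polarization, structural relaxation and thermal rotation will change the balance, but there is a real risk that the bond stiffens while pairing becomes less favorable. Linear hydrogen fluoride should suffer less because both dipoles already point along the field, although its stiffness ratio still need not match its binding ratio.

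The other worries are smaller. Disabling reorientation keeps the coordinate frame consistent, and CCSD with this basis should describe the trend well enough. Grid spacing affects only interpolation, so no choice of points would repair a curve of the wrong quantity.

I am confident the allocation is better spent on binding free energies. Optimize each dimer at six fields spaced by 0.3 V/Å, and subtract twice the energy of a monomer allowed to relax and align at each field. Twelve dimer points with Hessians should cost about 3,600 core-hours, and the monomers should add only a few hundred. Use the Hessians for zero-point and vibrational contributions, treat overall rotation as hindered by the field, and fit the model's bond strength to reproduce the resulting pairing constants. Then spend what remains where those curves bend.

As you go, check that each dimer is a true minimum and relax it if it is not. In particular, the hydrogen fluoride dimer is bent at zero field, so a strictly linear structure would give you the wrong reference.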